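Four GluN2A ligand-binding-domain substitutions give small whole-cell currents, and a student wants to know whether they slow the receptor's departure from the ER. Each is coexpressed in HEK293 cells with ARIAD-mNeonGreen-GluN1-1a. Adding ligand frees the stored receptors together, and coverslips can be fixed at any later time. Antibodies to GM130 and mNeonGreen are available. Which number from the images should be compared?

Let J be the flow of receptors through the cis-Golgi and τ their residence time. During steady flow, that compartment holds roughly J × τ. Rapid transit, a small exported fraction or an unproven bypass could each make this pool invisible against ER fluorescence. Retention does the same, so a flat curve cannot identify a defective variant. Expect that flatness even from wild-type GluN1/GluN2A, although GluN1/GluN3A accumulates visibly.

The surface instead collects arrivals:

S(t) = total delivered − total internalized.

Starting near zero, S becomes substantial by 60 minutes. Because it also scales with expression, calculate for each whole cell:

R = background-subtracted surface staining / native mNeonGreen.

Release with 1 µM ligand for 60 minutes, fix, and stain for mNeonGreen in another color without permeabilizing. Keep unreleased partners. Normalize R to released wild type and analyze its logarithm by variant and ligand, using at least 50 cells per condition across transfections. Antibody uptake checks the internalization term.

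Findings differ between laboratories, so verify the premise: wild type should surface without GM130 enrichment while GluN1/GluN3A shows enrichment at 30 minutes.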